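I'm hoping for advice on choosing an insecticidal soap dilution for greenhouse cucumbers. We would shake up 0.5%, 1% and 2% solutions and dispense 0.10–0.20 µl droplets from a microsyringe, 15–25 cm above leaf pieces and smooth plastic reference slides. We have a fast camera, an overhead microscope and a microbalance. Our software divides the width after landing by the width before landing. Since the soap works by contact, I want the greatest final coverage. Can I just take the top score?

Base the choice on wetted area, and look for air in the droplets first. When glyphosate is pipetted onto hairy Ageratum conyzoides leaves, increasing organosilicone from 0.25% to 0.75% wets about a tenth to a third more surface, yet your kind of score goes down. Bubbles swelling the width before landing are the probable reason. That outcome isn't established for soap on cucumber, but shaken soap foams, and the same effect would steer you away from your best dilution.

Start with about 20 filmed droplets each of 0.5% and 2%, using 0.20 µl from 25 cm and shaking as you normally would. Examine them in flight. A droplet of liquid volume V should measure (6V/π)^(1/3) across, so expect 0.726 mm. Do this for the slide runs too, because any bubbles are there before the droplet meets a surface.

Then act on what you see.

1. If the droplets are free of bubbles and the right size, your score is fine for studying the impact itself.
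2. If they are free of bubbles but the wrong size, recheck the camera calibration and weigh a counted batch.
3. If they contain bubbles, begin by trying a different filling technique or omitting those droplets, then compare areas at a volume confirmed on the balance. Bubbly droplets can arrive as films and burst outwards, which could reward the foamiest dilution. For a ratio, you can try dividing by the calculated width, but that won't undo the bursting.
4. If your greenhouse sprayer also delivers bubbles, leave those droplets in and quote area per microlitre of liquid.

For the main comparison, give every dilution the same liquid volume and release height. Let the footprints settle, photograph them at one fixed time and trace their outlines. Use the dilution that wets the most cucumber leaf.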